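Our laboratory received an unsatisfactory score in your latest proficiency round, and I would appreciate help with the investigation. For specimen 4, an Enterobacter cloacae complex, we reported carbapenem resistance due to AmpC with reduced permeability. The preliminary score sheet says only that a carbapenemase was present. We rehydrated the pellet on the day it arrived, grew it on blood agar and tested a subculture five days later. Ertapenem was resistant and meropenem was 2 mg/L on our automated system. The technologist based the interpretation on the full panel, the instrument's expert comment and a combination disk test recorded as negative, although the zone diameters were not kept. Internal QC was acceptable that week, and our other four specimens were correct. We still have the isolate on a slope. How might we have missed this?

The likeliest explanation is an OXA-48-like enzyme, although that needs confirming against the final report. These often give ertapenem resistance with a low meropenem MIC, which expert systems can attribute to AmpC and porin loss in Enterobacter. They also show no inhibitor synergy, so the disk test looks negative unless temocillin is read.

Two findings deserved follow-up. Meropenem at 2 mg/L exceeds the EUCAST screening cut-off of 0.125 mg/L, and AmpC with porin loss should usually show synergy with both cloxacillin and boronic acid.

Subculture a sweep from the slope, confirm identity and purity, and repeat the MICs and disks, including temocillin, alongside mCIM and a lateral flow or PCR.

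- No synergy, a temocillin zone below 11 mm and a positive OXA-48 result would indicate a gap in your interpretation procedure.
- Finding KPC or a metallo-enzyme would point to misread zones or deteriorated disks, so check that lot against positive controls.
- A positive mCIM alone warrants referral for enzymes such as IMI, although AmpC can cause false positives.
- If everything is negative, request a replacement specimen to check for a mix-up or plasmid loss.

For corrective action, I would require a specific carbapenemase test before reporting AmpC with impermeability, and retain all zone diameters. Also check whether your QC includes an OXA-48 producer, since routine susceptible strains would not reveal this gap.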